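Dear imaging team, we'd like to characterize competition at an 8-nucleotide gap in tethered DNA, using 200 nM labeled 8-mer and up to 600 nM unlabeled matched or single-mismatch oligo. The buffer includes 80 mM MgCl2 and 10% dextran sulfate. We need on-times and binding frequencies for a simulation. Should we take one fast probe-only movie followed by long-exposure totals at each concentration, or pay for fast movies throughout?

Thanks for the details. The cheaper design measures duration once, then changes the amount of a rival seeking the same site. Totals can't distinguish fewer visits from briefer ones, and a rival may cause both, perhaps by prying at an occupant that has partly let go.

Your simulation would then inherit on-times that are too long and frequencies that are too low, while still reproducing the totals perfectly.

Please book fast movies throughout. A complementary oligo at 100–600 nM can markedly shorten a probe's dwell in a gap, even where no toehold was designed. Not all groups find this, so your sample needs its own test. We'll record each competitor separately at 0, 100, 200, 400 and 600 nM, and return dwell fits, event frequencies and localizations per molecule. We expect the matched oligo to lower both dwell and total binding, with much weaker suppression from the mismatch. We'll repeat the top concentration at a shorter exposure and close with a competitor-free movie. Enter the measured dwell for each concentration into your simulation.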